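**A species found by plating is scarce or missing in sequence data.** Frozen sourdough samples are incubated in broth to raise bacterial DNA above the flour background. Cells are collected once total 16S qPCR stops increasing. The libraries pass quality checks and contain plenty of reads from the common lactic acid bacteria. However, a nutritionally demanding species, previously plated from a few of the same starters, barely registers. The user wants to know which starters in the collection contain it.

**Likely cause.** The cells may have been collected too soon. Total 16S levels off when the dominant bacteria stop growing, and a rare species can multiply severalfold after that with no visible effect on the total. Sequencing the same pellet more deeply mostly buys more reads from the dominant organisms.

Do not assume that the broth is unsuitable because the isolate needs a special medium. Requirements measured in pure culture may not predict growth in the presence of dough and other microbes. Only a time course will settle this for your starters.

**Remedy.**

1. Retrieve starters that were plate-positive for each species of interest, along with plate-negative ones. Set up a separate broth for each under your usual conditions.
2. Pellet 1 mL immediately. Take further pellets every two hours from just before the old collection time until well after it, extending the series if any target is still rising.
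3. Measure every target with its own qPCR, alongside 16S. At equal DNA input, copies indicate the target's share of the extract. Adjust for dilution and yield if you need concentrations in the broth.
4. Graph each species separately for positive and negative starters. With only a few carriers, a combined median can decline even while the target thrives in all of them.
5. Move collection to the point where the targets are jointly highest in positive starters. Confirm that they exceed any signal in the negatives.

**Verify the fix.** Sequence pellets from the new time and calculate coverage as assigned bases divided by genome size. Do not call genes absent from thinly covered genomes. Give each species its own read threshold, and test it on starters that played no part in choosing it. The resulting read proportions cannot describe the original dough.

**If the problem persists.** Some demanding organisms do fail in a shared broth. If known positives never rise, try another medium or run qPCR directly on the starter.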